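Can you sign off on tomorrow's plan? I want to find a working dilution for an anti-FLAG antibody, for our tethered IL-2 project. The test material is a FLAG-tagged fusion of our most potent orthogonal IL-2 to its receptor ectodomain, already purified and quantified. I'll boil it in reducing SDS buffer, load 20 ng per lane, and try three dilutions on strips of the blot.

A strong binder joined to its own receptor would concern me if you needed it to keep cells alive. In mouse Tregs, such a fusion can barely signal while an attenuated version works well, so constructs for that purpose need screening on sustained function. The suspected reason is that the cell internalizes and degrades receptors that engage too early.

That requires a living cell handling the protein, and your experiment has none. You are loading a known mass, denaturing it and detecting a tag, so the ligand's potency has no bearing on the band.

Use the potent fusion as planned, and keep the dilution that gives a clear band with the least background.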